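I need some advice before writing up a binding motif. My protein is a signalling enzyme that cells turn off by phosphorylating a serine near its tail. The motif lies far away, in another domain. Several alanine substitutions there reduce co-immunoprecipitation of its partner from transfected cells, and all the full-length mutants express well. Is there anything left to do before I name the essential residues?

Retest every mutant with the tail serine both intact and changed to alanine, and blot the precipitates for phosphorylation at that serine. A substitution can increase distant inhibitory phosphorylation and abolish binding without removing a contact or lowering expression.

Normalise partner and phosphorylation signals to precipitated enzyme. Use wild type as the reference for single mutants and the tail mutant for doubles, since releasing inhibition can itself strengthen binding. Raised phosphorylation with recovery in the double suggests a regulatory effect. Only loss on both backgrounds, with folding verified, supports calling a residue necessary.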